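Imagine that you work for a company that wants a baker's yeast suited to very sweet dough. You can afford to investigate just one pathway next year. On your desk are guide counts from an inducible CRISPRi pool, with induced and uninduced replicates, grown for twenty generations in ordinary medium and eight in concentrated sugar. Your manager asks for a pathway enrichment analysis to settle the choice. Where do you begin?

Twenty generations against eight is what should catch your eye. Suppose a guide stalls at a log2 fold change of −4 in both media. Per generation, that is −0.2 versus −0.5. Repeat this across the essential genes, and your enrichment analysis recommends a year on ribosomes.

So graph long-screen against short-screen fold changes. Unless you see a line of slope 2.5, repair the counts first.

Take well-covered guides, in counts per million. Ask how often each strain doubled: n = m + log2((x + 0.5)/b). Here m is culture generations, x is induced abundance, and b is the matching uninduced average. Put every induced sample side by side and apply cyclic LOESS, which removes the curved trends between columns. Turn the resulting n* back into reads with b × 2^(n* − m), rescaling to the original totals and rounding.

Now graph again. If the slope is about one, exposure means induced or not. If it is 2.5, exposure means generations induced. Fit ~ medium * exposure in DESeq2, including the untouched uninduced counts, and run enrichment on the interactions.

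This lightly tested approach can hide real global effects, so grow individual mutants before committing your year.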